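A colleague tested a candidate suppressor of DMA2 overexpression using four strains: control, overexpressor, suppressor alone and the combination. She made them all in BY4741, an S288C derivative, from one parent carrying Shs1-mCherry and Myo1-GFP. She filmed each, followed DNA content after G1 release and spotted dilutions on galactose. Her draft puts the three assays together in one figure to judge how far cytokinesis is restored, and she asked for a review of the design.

Combining these assays can mislead when the work is done in W303. That background has a frameshift in BUD4, which is often repaired to make split septin rings visible. The repair can change whether a suppressor restores completed division, so W303 experiments need both alleles, with readouts combined only within each.

These strains are BY4741, which already makes full-length Bud4. Nothing was repaired for imaging, and the same four strains supplied every assay. Her design is appropriate, and there is no reason to introduce the W303 truncation or double the strain set.

She should go ahead with the figure. The overexpressor must first show a defect relative to the control, and the suppressor alone shows whether that mutation has effects of its own. She can then read septin clearance and myosin constriction from the movies, completed division from the return of 1C DNA, and proliferation from the spots. If all recover, she can report suppression of the cytokinesis defect in BY4741. If only some recover, she should name those steps.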